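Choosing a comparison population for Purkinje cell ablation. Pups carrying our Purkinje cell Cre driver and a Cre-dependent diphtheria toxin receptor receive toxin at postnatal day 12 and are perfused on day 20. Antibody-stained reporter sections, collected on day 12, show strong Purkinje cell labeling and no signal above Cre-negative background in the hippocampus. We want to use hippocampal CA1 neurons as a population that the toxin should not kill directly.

1. Check the age of the reporter sections. A map made only at the endpoint can miss cells whose label faded after dosing. Ours comes from the injection day, so that concern does not apply.
2. Accept CA1 as the specificity control, because it lacked even faint labeling when toxin was given. No further mapping is needed.
3. Count matched, fixed-width strips on day 20 to keep sampling comparable.
4. Report 100 × ablated count / control count, using toxin-treated Cre-negative littermates to account for nonspecific toxin effects.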